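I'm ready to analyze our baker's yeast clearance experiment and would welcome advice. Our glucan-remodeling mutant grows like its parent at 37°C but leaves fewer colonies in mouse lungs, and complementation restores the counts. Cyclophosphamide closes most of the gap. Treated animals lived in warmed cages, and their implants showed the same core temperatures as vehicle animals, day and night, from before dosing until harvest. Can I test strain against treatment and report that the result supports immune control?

Yes, you can. Such rescue can mislead when cyclophosphamide cools mice by about a degree, sparing a mutant that grows at 37°C but fails near the nightly peak of almost 38°C. Your implants show matching temperatures around the clock, so cooling cannot explain this rescue.

Fit log10 burden against strain, treatment and their interaction. Report the parent-minus-mutant difference in mean log10 burden for each treatment, and the change in that difference with its confidence interval. A clearly smaller gap under treatment supports immune control, with the ordinary qualification that cyclophosphamide also affects other tissues.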